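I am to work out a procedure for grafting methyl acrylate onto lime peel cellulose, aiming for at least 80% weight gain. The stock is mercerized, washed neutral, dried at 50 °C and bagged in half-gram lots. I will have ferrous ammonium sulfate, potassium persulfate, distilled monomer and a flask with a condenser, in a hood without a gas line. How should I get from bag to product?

Anyone would fret about radical chemistry without nitrogen, but I have a condenser, and in that arrangement this system grafts just as well in air.

What holds my attention is that most of the sites I want lie buried in a solid. When the route inward is blocked, only the outside responds, and the whole sample passes for inert. I remember that intact insect glands can appear to contain no lipid simply because their walls exclude the stain. Pierce them, and the contents take up color.

My equivalent of that wall probably formed when drying closed the pores. Going directly from bag to reaction would give a few percent, and I would be tempted to order a nitrogen cylinder or cut the iron for nothing.

Mercerization is not enough, then, and the fiber must swell again first. I will stir one lot slowly in 100 mL of room-temperature water for 24 hours. Then I will warm it to 40 °C, add equimolar iron and persulfate, wait 15 minutes, and slowly bring the monomer to 0.24 mol/L. After two hours at 60 °C come washing, 72 hours of acetone extraction, drying and weighing. If the gain falls short, my first test will be a longer soak.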